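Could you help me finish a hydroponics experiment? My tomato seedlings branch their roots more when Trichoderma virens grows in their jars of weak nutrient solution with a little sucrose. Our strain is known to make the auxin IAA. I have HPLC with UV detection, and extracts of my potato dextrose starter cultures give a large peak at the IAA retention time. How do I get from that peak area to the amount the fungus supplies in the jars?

That conversion would be unreliable. A fungus that makes IAA in rich broth may make none detectable in weak nutrient solution, even while promoting branching. Your peak could also contain another metabolite.

1. Grow the strain in jar solution and broth side by side for 48 hours. Divide each into fresh medium with and without 10 mM tryptophan for 48 more, keeping sterile blanks. This comparison matters most.
2. Bring filtrates to pH 3 and extract with half a volume of ethyl acetate, away from light. Include IAA-spiked jar solution to check recovery.
3. Look for a peak that matches the standard's retention time and grows with tryptophan. Indoles have similar UV spectra, so confirm identity by mass spectrometry before quantifying.
4. Give the dried, redissolved extracts to Arabidopsis DR5::GUS seedlings for 24 hours, and compare auxin reporter staining with solvent and IAA treatments. Live fungus is no substitute, because it can suppress root-tip staining.

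A positive confined to broth establishes capacity only. Supply in your jars would remain unsupported, although cultures without plants could miss production induced by roots.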